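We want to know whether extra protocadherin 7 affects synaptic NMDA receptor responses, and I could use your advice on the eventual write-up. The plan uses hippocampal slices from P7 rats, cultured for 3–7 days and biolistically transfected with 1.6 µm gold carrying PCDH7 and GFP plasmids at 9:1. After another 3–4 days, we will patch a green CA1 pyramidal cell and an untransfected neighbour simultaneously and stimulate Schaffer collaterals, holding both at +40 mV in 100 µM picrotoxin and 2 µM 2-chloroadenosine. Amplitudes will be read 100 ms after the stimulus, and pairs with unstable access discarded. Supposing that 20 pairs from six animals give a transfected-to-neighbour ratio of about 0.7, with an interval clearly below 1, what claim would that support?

Think of what your green cell has been through. It was struck by a gold particle, then spent three or four days making extra adhesion protein while building and pruning synapses. Its neighbour experienced neither, so injury or GFP expression could in principle account for the difference. They would have to remove nearly a third of the response, though, and healthy-looking neurons that survive biolistic delivery generally transmit much like their neighbours by then. I think that explanation is unlikely, although a set of GFP-only pairs would settle it.

During recording, both cells share the stimulus, bath and depolarization, so changes in release caused by 2-chloroadenosine act on both. At +40 mV the magnesium block is relieved, picrotoxin removes GABA-A currents, and by 100 ms the AMPA current has essentially decayed. You are therefore reading NMDA receptor current, with little room for contamination to produce a 30% difference.

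The more important question is what the cell did during those days of expression. It may have removed NMDA receptors from otherwise normal synapses, but it could equally have lost spines or functional contacts, or switched to receptors that close faster. Any of these could give the whole effect at 100 ms. They would all be real consequences of PCDH7, so they limit the mechanism you can claim without undermining the observation.

You could write that postsynaptic PCDH7 overexpression for 3–4 days reduces evoked NMDA receptor-mediated synaptic currents in CA1 pyramidal cells in slice culture by about 30%, measured at 100 ms relative to untransfected neighbours. Give the interval and both sample sizes. Stop short of claiming a selective or direct action on NMDA receptors, or a role for endogenous PCDH7. AMPA responses at −70 mV in the same pairs, decay kinetics and spine counts would help distinguish a receptor-specific change from a general loss of synapses.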